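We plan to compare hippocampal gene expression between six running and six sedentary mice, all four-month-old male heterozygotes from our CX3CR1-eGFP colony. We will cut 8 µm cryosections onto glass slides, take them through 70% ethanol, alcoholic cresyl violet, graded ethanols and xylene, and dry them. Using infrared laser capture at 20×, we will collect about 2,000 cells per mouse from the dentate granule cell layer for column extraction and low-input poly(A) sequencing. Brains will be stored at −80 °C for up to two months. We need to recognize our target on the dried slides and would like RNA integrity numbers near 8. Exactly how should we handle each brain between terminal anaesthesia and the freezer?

My first thought is that an eGFP mouse invites paraformaldehyde perfusion and sucrose, because soluble GFP is poorly retained in unfixed sections. But do I need the fluorescence? CX3CR1-eGFP marks microglia, and the target here is the dentate granule cell layer, a dense band readily recognized with cresyl violet, even on dried slides. Fixation would preserve an unnecessary signal while crosslinking RNA and compromising column extraction and poly(A) sequencing.

Would a saline flush help? Running can alter vascularity, but blood should contribute little RNA to captured granule layer, and perfusion adds a variable delay during which activity-dependent transcripts can change. I would skip it.

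Next I wonder about ice damage without sucrose. Soaking unfixed brain would allow hours of degradation, while rapid freezing should preserve ample structure for outlining a layer at 20×. Colder is not automatically better, since liquid nitrogen forms an insulating vapour coat and can crack the brain. Chilled isopentane transfers heat well. Two months at −80 °C should do little harm to sealed tissue.

So I would freeze the brains fresh, without perfusion, fixative or sucrose. As soon as the pedal reflex is absent, I would decapitate, lift out the brain, rinse it for a few seconds in ice-cold RNase-free PBS and blot it. Aiming for under three minutes from decapitation, I would immerse it for about 30 to 45 seconds in isopentane held near −40 °C with dry ice. I would then rest it on dry ice while the solvent evaporates, wrap it in chilled foil, seal it in a precooled tube and carry it on dry ice to the freezer.

My one precaution would be to alternate runners and sedentary mice within the same short time window, with identical anaesthesia. I am very confident that the layer will be recognizable, and fairly confident of integrity numbers around 7 to 8, with losses more likely during staining and capture than during freezing.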